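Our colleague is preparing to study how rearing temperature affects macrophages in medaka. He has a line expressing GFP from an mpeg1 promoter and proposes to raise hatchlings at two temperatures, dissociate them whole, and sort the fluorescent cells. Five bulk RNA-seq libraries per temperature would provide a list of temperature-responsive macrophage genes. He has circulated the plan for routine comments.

He should establish what the sort contains before making any libraries. In zebrafish, GFP sorts from whole five-day mpeg1.1:GFP larvae of the gl22 line include cells with neutrophil, metaphocyte, dendritic-like, NK-like and skin/collagen markers. That doesn't establish the same mixture in medaka, but it is good reason to check. If temperature shifted such a mixture, he could mistake the shift for macrophage gene regulation.

1. Choose medaka markers, starting from the zebrafish panel of *mfap4* for macrophages and *mpx*, *cldnh*, *hepacam2*, *eomesa*, *gata3* and *col1a2* for the others. Confirm each probe in intact hatchlings, since markers may not transfer between species.
2. Put sorted cells from both temperatures on slides. Run HCR in situ hybridization with the macrophage probe in one color and the rest pooled in another, alongside a no-probe slide.
3. Divide the number of cells showing only the macrophage marker by the total counted. Proceed if both temperatures meet a target fixed in advance, such as 95%.
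4. Otherwise, first try a second macrophage reporter, collecting live, double-positive singlets and excluding neutrophils with a third color if possible. Whether this improves purity without dropping macrophage subsets is unsettled, so repeat the count and inspect the GFP-only fraction for macrophages.
5. Hold gates steady across replicates, and track the same markers in the finished libraries.

Why the extra cells appear is only partly understood, even in zebrafish. The other immune cells contain *mpeg1.1* RNA, so they probably make GFP themselves. Some cells, particularly neutrophils and skin/collagen cells, might instead arrive through autofluorescence, doublets or attached macrophage fragments. The slide count estimates purity without distinguishing these routes. The cause could affect how much a second reporter helps, since a fragment could carry both colors, but he needs the count and recount either way.

He should make macrophage bulk libraries only from sorts that pass, and use single-cell sequencing if none does.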